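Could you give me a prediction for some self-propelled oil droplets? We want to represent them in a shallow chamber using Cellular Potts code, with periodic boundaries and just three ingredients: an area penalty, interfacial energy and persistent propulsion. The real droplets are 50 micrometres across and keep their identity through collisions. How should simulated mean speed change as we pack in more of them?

You are relying on energy costs to keep an object whole. A cost can be paid, though, and a driving force may pay it when the way ahead is blocked. The simulated object then gets through a gap by a route that its real counterpart never takes.

Here propulsion could outweigh interfacial energy and carry a droplet past its neighbours in pieces. That would overstate mobility in a packed chamber, and could look like cooperative swimming.

Potts models of persistently moving cells can show such a speed-up with crowding, apparently because the cells break up and interpenetrate. Requiring them to stay connected can reverse the trend. Your interfacial energy may be high enough to prevent this, so I wouldn't promise either slope without a check.

Count connected components per droplet at each density, joining pieces that meet across the periodic boundary. Rerun all densities with connectivity enforced and everything else fixed. Since that rejects some moves, check a lone droplet's motion and recalibrate if needed. Measure directional persistence too, because extra speed without extra persistence adds to the suspicion. Seek a physical explanation only for a speed-up that survives in unbroken droplets.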